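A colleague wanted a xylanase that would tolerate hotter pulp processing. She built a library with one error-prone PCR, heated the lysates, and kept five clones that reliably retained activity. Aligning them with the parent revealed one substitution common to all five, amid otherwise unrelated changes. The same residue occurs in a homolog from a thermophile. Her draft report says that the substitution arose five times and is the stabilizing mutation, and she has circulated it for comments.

The alignment contains five survivors of a single library and no clone taken before screening. They could all descend from a scarce template variant that spread during amplification or ligation and then accumulated separate errors. Neither the parent's sequence nor the homolog excludes this. She should streak out the saved library with only the plasmid's antibiotic and sequence about four colonies regardless of activity. Should the substitution turn up there, it was probably common already, and the other changes deserve priority. Meanwhile, the report should describe its effect as unknown and flag it as suspected background.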